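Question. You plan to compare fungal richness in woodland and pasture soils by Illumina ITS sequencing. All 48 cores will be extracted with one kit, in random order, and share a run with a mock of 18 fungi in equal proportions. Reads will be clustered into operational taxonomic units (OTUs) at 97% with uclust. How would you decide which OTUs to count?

Model answer. Batch effects are the obvious worry, but one kit, a random order and a single run largely answer it. More awkward is that the only sample of known composition has no scarce members, whereas the unknowns have many.

An acceptance rule fitted to conspicuous examples makes its mistakes among inconspicuous ones. When mammary cells are grown singly in gel, for instance, counting only visible growths misses progenitors that make small clones, so a difference in clone size passes for a difference in frequency.

Here visibility means read count. The mock's fungi would survive a cutoff that erased rare soil fungi, and whichever soil had more rare species would lose most, perhaps hiding a real difference. This is a recognised problem with bacterial 16S data, and one to check for with ITS.

I would therefore not raise the cutoff just to make the mock show 18. I would remove non-target reads and chimeras, drop OTUs with only one or two reads overall, and provisionally borrow the 16S convention of 0.005% of total reads. Blind to habitat, I would tabulate each soil's OTUs at cutoffs on either side, lowering mine if it removed credible fungi abundant in a few cores. If the mock stayed several-fold too rich, I would search its surplus for missed chimeras and matches to the soil libraries, then recluster with UPARSE and see whether the surplus shrank.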